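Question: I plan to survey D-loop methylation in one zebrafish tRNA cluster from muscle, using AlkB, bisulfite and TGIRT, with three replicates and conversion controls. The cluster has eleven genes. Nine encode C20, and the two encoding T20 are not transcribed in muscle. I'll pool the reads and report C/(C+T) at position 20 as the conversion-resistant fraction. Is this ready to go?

Best answer: Pooling genes that disagree at the scored base can mislead, because a misread member may be counted as a positive for its relatives. For that to happen, the misread molecules must be in the sample.

In mixed tRNA clusters, the risk comes from transcripts with a modified U20, probably acp3U. This resists AlkB and often appears as C after TGIRT, so it mimics protection from bisulfite.

Your T20 genes, however, make no RNA in this tissue. Every transcript in the pool encodes C20, which leaves no U20 to misread and nothing to dilute the measurement.

Go ahead as planned. Check your conversion controls as usual, pool the reads, and report C/(C+T) directly for each replicate. Don't scale by nine out of eleven, since only expressed genes count.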